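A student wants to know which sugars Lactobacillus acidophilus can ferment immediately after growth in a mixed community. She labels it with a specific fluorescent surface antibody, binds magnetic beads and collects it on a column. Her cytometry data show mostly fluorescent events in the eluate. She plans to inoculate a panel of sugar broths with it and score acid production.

**How do these fluorescent events arise?** Each is a labelled cell or a clump containing one. Other species stuck to the target get captured and counted with it.

**Why could the sugar results mislead?** Those neighbours can multiply and ferment sugars that the target cannot use.

**What should she change?** After bead binding, she should wash away any serum and apply 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. This can free neighbours while sparing fluorescence and capture. Evidence is narrow, so she should compare recovery without trypsin, then plate and sequence.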